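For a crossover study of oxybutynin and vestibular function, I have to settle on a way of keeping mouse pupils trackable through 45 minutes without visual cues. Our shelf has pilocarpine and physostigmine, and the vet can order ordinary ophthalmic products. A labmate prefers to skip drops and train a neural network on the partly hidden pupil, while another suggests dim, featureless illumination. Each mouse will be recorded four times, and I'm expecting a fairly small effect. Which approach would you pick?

I'd use pilocarpine plus brimonidine 0.2%/timolol 0.5% (Combigan), which your vet can order. Oxybutynin is antimuscarinic, so it dilates the pupil and opposes both pilocarpine and physostigmine. Tracking could then be worse on drug days, creating or hiding a small effect. Brimonidine bypasses the block by reducing adrenergic drive to the dilator.

Give both in every session, including vehicle. The combination suits scopolamine but is unproven with oxybutynin, so pilot the dose. Try 1 to 2 μL of Combigan at injection and the same volume of 1 to 2% pilocarpine five minutes later, wicking away excess, then wait 15 minutes. Absorbed drops could sedate, slow the heart or counteract the treatment itself.

Before committing, run three or four mice for the full 45 minutes on vehicle and on your highest dose, comparing lost frames and repeatability. On vehicle, also compare gain and alertness against pilocarpine alone. Calibrate across pupil sizes.

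If drops fail, track a tiny magnet implanted under the conjunctiva. This ignores pupil size, works in darkness and suits repeated sessions. Place the sensor during headpost surgery, allow about a week for recovery, and calibrate against video in the light before each dose.

The neural network works only while enough edge remains visible. Label about eight points around the pupil in a few hundred frames from both treatments and fit an ellipse to the confident points. Mask small pupils as the lids would mask large ones and check that gain holds. Dim illumination is my last choice, because oxybutynin weakens the light reflex and any visible feature can alter gain.

In the study, counterbalance order and leave about a week between sessions.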